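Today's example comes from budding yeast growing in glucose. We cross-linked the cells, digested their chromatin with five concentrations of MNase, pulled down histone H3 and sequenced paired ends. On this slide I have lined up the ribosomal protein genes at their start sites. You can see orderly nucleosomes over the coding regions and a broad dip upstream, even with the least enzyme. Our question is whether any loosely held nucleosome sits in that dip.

You might expect a full-sized peak that disappears with more enzyme. But a fragile nucleosome has already been chopped up in our first tube. Plot nucleosome lengths and you exclude it. Plot all lengths and its intact neighbors overwhelm it.

So take that first tube, keep fragments under 140 base pairs, and calculate counts per million using only those fragments as your total. Does a peak rise inside the dip? Now repeat for each remaining tube. If that peak melts away as digestion increases, you have evidence for a fragile nucleosome.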